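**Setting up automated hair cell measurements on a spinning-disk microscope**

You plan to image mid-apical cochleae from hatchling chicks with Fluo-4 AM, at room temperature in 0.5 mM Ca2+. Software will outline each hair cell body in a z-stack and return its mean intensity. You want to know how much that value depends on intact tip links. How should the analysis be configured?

**Likely fault:** A mask covering the whole cell may understate the change. Breaking tip links before loading roughly halves bundle and lower-soma fluorescence, but the punctate zone beneath the cuticular plate appears to stay bright. Support for that last point goes no further than example images and single-cell profiles. Dye trapped in mitochondria and endocytic compartments is the likely cause, although saturation or locally maintained Ca2+ could look identical.

**Main fix:** Split each mask halfway along the cell's long axis and start with the basal half. It detects loss of transduction but says nothing about apical cytosol. It hasn't been shown to outperform the full mask, so test both as follows.

1. Load with 10 µM Fluo-4 AM for 15 minutes and wash for at least 15 minutes. Work at room temperature, which appears to reduce trapping relative to 37°C by an unknown amount. Look for diffuse basal fluorescence, and expect apical puncta to remain.
2. Reduce camera gain or exposure until no somatic pixels saturate. Settings that show bundles well will saturate the soma.
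3. Plot bundle-to-base profiles for several cells in each group. If puncta cross the midpoint, move the mask's upper edge toward the base. This adjustment is untried, so confirm that the smaller mask still responds.
4. Take a baseline stack after loading. Treating first could reduce dye uptake and exaggerate the drop.
5. Apply 5 mM EGTA in Ca2+-free solution for 5 minutes, restore normal Ca2+, and image the same cells with unchanged settings. Put sham tissue through matching exchanges without EGTA or Ca2+ removal.
6. Calculate after/before ratios for the upper, lower and whole soma, and compare each with its sham ratio.

**Decision:** If neither half dims beyond the sham, check transduction and loading before continuing. If they dim equally, keep the full mask. If the basal half dims more, set the software to report that half.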